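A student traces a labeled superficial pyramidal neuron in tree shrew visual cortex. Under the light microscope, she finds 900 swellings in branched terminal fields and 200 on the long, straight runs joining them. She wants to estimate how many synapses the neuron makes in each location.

Why might her counts overstate synapses?

Some swellings hold mitochondria but no vesicles. In cats, this describes nearly half of those on straight runs, though hardly any in terminal fields.

What should she calculate first?

She should multiply each count by its own synaptic fraction. Cat values give 900 × 1 = 900 in fields and 200 × 0.55 = 110 on runs.

Can she trust those fractions in tree shrews?

They are tentative even in cats. She should remeasure both by serial electron microscopy, dividing synaptic swellings by all swellings examined.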